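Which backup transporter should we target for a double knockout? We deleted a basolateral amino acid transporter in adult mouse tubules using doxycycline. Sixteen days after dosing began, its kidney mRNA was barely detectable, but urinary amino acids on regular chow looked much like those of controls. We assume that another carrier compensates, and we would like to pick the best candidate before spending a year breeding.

Your data do not yet establish compensation. The original transporter may still be working, since cortex can retain over half of a stable protein at that stage despite losing the mRNA.

Before breeding, repeat the collection at five weeks, adding a doxycycline booster on days 28–30. Include a week on 40% casein alongside isocaloric 18% casein, because a light load can leave defects invisible. Turnover varies among proteins, so blot membranes from dissected cortex and look for about 90% loss against littermates. If depleted, challenged mice still show no leak, a backup becomes worth pursuing.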